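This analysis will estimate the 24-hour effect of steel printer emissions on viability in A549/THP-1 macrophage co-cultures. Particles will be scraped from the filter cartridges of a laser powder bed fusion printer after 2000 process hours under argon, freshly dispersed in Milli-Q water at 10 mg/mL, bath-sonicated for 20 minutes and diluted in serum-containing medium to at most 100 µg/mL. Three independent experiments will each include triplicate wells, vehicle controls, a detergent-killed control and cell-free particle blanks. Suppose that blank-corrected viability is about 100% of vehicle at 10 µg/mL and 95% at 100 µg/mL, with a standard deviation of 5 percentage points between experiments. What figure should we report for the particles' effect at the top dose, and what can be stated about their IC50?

Let's start with the size of the signal. At 100 µg/mL we have a 5 percentage point drop, with a standard deviation of 5 across three independent experiments. That gives a standard error of about 2.9, and with a t value of 4.3 for two degrees of freedom, our 95% interval is about 12 points either side.

Could endotoxin be affecting this? Dust from a long-used filter is not sterile, and THP-1 macrophages respond to small amounts. But the particles formed from hot metal under argon and were caught on a dry filter, which offers little opportunity for bacterial growth. Endotoxin also mainly drives cytokine release, with little killing over 24 hours. To change our conclusion, it would have to boost the viability signal enough to conceal the loss of nearly half the cells, which is implausible. It would matter more if we were measuring inflammation.

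We should also ask whether dark metal particles distort the readout. Our cell-free blanks account for their direct contribution to the signal, and the detergent control shows that we can detect death. Some interference from cell-associated particles could remain, but it would have to offset substantial toxicity almost exactly to leave us this close to vehicle. Nothing here suggests that.

So we report viability of 95 ± 5% of vehicle (mean ± SD, n = 3) at 100 µg/mL. That is an estimated 5% reduction, not distinguishable from no effect, with a 95% confidence interval for viability of about 83 to 107%. The IC50 was not reached, and we state it as greater than 100 µg/mL, in nominal concentration, for these filter-collected particles in this co-culture at 24 hours. We should not extrapolate a numerical value from such a flat response.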